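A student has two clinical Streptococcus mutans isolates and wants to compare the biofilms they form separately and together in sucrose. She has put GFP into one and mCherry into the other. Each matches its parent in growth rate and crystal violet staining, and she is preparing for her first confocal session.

**1. Build both isolates in both colors and image each alone before mixing. What does this reveal?**

It exposes a construct that aggregates one isolate while sparing the other. Evidence for this is limited, so she must check her own strains.

**2. Why are her existing measurements insufficient?**

They describe quantity. A lawn and scattered clumps can have equal growth and biomass.

**3. Which strains should she combine?**

She should pair contrasting colors whose coverage, aggregate size and thickness match their unlabeled parents within replicate variation, judged with a shared counterstain.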